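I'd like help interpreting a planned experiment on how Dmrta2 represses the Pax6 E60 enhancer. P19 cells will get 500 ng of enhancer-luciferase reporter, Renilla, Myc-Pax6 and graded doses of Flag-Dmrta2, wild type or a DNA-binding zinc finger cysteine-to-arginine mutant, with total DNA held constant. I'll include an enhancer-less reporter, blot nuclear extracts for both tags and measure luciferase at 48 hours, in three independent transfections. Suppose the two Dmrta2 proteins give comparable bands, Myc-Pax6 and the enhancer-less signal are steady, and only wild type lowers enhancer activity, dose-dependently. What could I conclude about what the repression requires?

The first alternative I would consider is that the mutant never reaches the nucleus, since DM domains can contribute to nuclear import. To explain a complete loss of repression across your doses, though, its nuclear level would have to be far below that of wild type. Comparable bands in nuclear extracts argue against that, assuming reasonably clean fractionation. Likewise, steady Myc-Pax6 and enhancer-less signal make loss of the activator or general suppression of transcription unlikely.

The other issue is what the mutation removes. Replacing a zinc-coordinating cysteine with arginine probably disrupts the local fold, so it could abolish a protein contact made by that domain along with DNA binding. Lost DNA binding is the likeliest explanation, but this mutant cannot separate the two.

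You could conclude that Dmrta2 represses E60 activity dose-dependently in Pax6-expressing P19 cells, and that this requires an intact zinc finger DM domain, most likely because it requires DNA binding. The result would not itself show that Dmrta2 binds E60 directly. For that further claim, you would need to show binding to the enhancer and loss of repression when the site is mutated.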